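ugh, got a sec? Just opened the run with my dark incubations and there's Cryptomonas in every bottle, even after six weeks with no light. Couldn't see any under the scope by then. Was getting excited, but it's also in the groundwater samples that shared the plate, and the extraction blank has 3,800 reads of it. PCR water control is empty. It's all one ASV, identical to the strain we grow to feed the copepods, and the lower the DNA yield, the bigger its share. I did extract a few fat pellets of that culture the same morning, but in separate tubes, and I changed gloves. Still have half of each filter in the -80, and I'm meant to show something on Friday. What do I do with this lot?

That's almost certainly carryover from your culture pellets during extraction. The dirty blank, clean PCR control and bigger share in low-yield samples all fit, and aerosols or shared reagents get past glove changes.

Re-extract the spare halves with an unopened kit, filter tips and bleached pipettes and racks, away from the culture. Test blanks first by Cryptomonas qPCR or PCR, and use quarter filters if yields allow. If it disappears from the samples, that settles it. If it persists only in incubations, try regrowing any remaining water in light, since DNA alone doesn't prove survival.

For Friday, show provisional results with that ASV removed and the blank alongside, dropping samples with few reads left. Say this run can't assess Cryptomonas survival. In future, extract pellets on a separate day.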